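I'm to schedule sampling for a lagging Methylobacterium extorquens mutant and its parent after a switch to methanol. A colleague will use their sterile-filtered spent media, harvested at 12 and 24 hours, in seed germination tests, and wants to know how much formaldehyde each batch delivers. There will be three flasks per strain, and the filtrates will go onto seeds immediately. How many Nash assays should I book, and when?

Losses in storage would be the first worry, but these filtrates won't be stored.

A lagging mutant and an assay of its medium make a familiar pairing. Released material is an ambiguous guide to cell contents, because both overfull and leaky cells give off a lot. A mutant can look loaded with formaldehyde while being normal inside and fully viable.

That error needs an inference about the cells, though, and we're making none. This mutant may well leak, but the seeds meet only filtrate, and their dose is the same however it got there.

Nash on the filtrates will do. Two strains, three flasks and two harvests make twelve samples, or 36 wells in triplicate. I'll book one session at each harvest, for 18 sample wells plus fresh standards and medium blanks.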